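When an inhibitor disturbs two processes that feed one measurement, the intended process gets the credit for both. Whether this happens can depend on circumstances as much as on dose.

Guanidine, used to inhibit the yeast chaperone Hsp104, is well tolerated at 30 °C. At room temperature the same amount can prevent colonies from forming, possibly through an effect on sterols. An unwary observer would decide that growth requires Hsp104.

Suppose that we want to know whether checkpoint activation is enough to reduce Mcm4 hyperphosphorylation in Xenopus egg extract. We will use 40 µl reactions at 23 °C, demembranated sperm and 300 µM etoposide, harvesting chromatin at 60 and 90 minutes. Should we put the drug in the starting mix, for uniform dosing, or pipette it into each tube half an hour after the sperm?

The options expose different material to the same dose, and so may differ in selectivity, as warm and cool yeast plates do. In the starting mix, etoposide meets decondensing chromatin that is rapidly loading topoisomerase II. It can trap the enzyme there, keep nuclei small and reduce bound Cdc7 kinase, independently of the checkpoint. Cdc7 ordinarily outpaces the checkpoint-recruited phosphatase PP1, so the resulting Mcm4 decline probably requires both changes. We could wrongly answer yes, even with a convincing caffeine rescue.

Choose the later addition, since timing is what needs adjusting here. Confirm nuclear formation by microscopy, then add drug or vehicle at about 30 minutes, before replication begins. Verify checkpoint activation separately. Not every laboratory obtains the same result, so first compare both schedules with and without 5 mM caffeine. If the side effect operates in this extract, late addition should give larger nuclei, less trapped topoisomerase and more Cdc7.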